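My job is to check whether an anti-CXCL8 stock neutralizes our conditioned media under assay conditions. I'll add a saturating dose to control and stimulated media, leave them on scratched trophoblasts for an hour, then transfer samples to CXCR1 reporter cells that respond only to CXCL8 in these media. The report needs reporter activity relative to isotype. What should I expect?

This wipes out a signal that normal cultures also contain. Where cells depend on a modest amount, losing all of it can be as harmful as having too much. Trophoblasts probably depend on baseline CXCL8, so heavy blockade can hide a migration rescue, and rescue experiments need titration.

These trophoblasts may well slow down too. But their speed doesn't enter my answer. I'm measuring whether active CXCL8 remains, and complete blockade is the desired result.

I'll keep the single saturating dose, with matched isotype and fresh-medium blanks. If the stock works, both antibody samples should read near the blank, while isotype samples retain their activity.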